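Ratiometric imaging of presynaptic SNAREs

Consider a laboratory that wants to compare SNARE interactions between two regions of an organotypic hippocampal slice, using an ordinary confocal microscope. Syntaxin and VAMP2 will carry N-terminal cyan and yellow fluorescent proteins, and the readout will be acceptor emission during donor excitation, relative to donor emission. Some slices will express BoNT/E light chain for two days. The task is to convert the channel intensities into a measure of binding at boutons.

An emission ratio is positive even without FRET, so the choice of blank governs the result. Use boutons containing only the donor. Silenced boutons are attractive because they contain both fluorophores, but they may also contain real binding. In dissociated cortical neurons, lifetime measurements put it at roughly 12–16% after cleavage of the third SNARE, almost half the normal level, although FRET in the shafts vanishes. This has not been established for slices, so the procedure allows for it and tests it.

1. At fixed settings, collect background-subtracted images of donor emission with donor excitation (DD), acceptor emission with donor excitation (DA), and acceptor emission with acceptor excitation (AA).
2. In donor-only boutons, measure bleed-through as b = DA/DD.
3. In acceptor-only boutons, measure direct excitation as a = DA/AA.
4. For each experimental region, calculate R = (DA − b × DD − a × AA)/DD. Donor-only boutons now average zero. R is an index, and cannot be compared numerically with a lifetime bound fraction without calibration.
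5. Image treated and untreated slices at matched, near-endogenous acceptor expression, using AA to check the match.
6. Confirm cleavage. Treated shafts should drop to the donor-only value, and failure to do so calls for troubleshooting. Shafts in slice cultures can be low to begin with, in which case use immunostaining for intact SNAP-25.
7. Examine treated boutons. If they also read zero, no detectable remainder needs allowing for. If they are clearly higher, report the excess as toxin-resistant FRET.

Such an excess should not be taken for release readiness, because it is present while release is blocked. It is also insufficient evidence for binary complexes: three-SNARE complexes that were protected from cleavage, or that retain a fragment, would give the same reading.

Compare the two hippocampal regions using R from untreated slices, with zero fixed by the donor-only boutons.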